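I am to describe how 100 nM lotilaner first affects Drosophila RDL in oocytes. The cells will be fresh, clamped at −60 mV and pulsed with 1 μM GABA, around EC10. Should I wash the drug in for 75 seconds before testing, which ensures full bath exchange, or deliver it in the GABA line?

Desensitization is the obvious worry, but so little GABA should keep it small. What bothers me more is that washing in starts a process and leaves its beginning unobserved. An early effect that fades or reverses leaves no mark on a later reading. In mixed blood cultures, low oxygen depresses natural killer cells' interferon response at three days, yet seems to boost it at seven, probably because the dividing controls lose output.

My blind spot would be those 75 seconds. I would see inhibition and assume that it had simply grown from zero. That assumption fails for lotilaner, although slow binding alone would never tell me so. Arriving with low GABA on unexposed receptors, it lifts the first peak to about 130% of control, and only later peaks drop to about 70%. The evidence is narrow and the mechanism unsettled.

So I'll use the GABA line. Each new cell gets five 30-second control pulses at one-minute intervals, then five with drug. I'll express every peak and end-of-pulse current separately against the last control pulse. Other cells get fipronil, which should inhibit from pulse one.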